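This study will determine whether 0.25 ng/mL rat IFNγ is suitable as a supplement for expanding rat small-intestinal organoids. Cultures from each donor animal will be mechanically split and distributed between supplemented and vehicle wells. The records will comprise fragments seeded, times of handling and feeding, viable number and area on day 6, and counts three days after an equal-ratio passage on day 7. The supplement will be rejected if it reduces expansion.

A simple comparison of wells supplemented at plating could reject a dose that recovered organoids tolerate. In mouse cultures, this concentration impairs establishment directly after disruption, though not 90 minutes later. Because injury and cytokine interact, dividing by vehicle leaves that bias in place.

The primary analysis will therefore use only wells given 24 hours in cytokine-free medium and counted before treatment. Exposure will run from day 1 to day 5, with renewal on day 3. This four-day cap is a working precaution, as five days can reduce stem cells in mouse organoids. Within each donor, relative growth will be the treated count after passage divided by the corresponding vehicle count. Day 6 area and number will be reported separately.

The recovery time cannot be assumed to carry over to rats, so a pilot will cross immediate or delayed addition with IFNγ or vehicle. Establishment will be viable organoids divided by fragments seeded. Loss restricted to immediate addition will be classed as injury-dependent toxicity. Loss after delayed addition will prompt a longer recovery or a lower concentration before the main study begins.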